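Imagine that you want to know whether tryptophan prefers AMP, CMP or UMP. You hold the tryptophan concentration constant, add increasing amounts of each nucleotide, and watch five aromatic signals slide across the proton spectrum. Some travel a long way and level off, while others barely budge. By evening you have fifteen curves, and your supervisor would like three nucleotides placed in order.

Those barely moving signals should catch your eye. Small or nearly straight responses often yield extreme dissociation constants, so your choice of proton could reverse the answer. Fit each alone to see who disagrees. Then fit one constant per nucleotide across all five, letting big shifts dominate, and rank those with the individual values displayed. If big, plateauing curves clash, report them separately. Now drop every proton in turn, and claim only the orders that hold. Finally, verify anything important with another technique, because pooling is unproven for amino acids with nucleotides.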